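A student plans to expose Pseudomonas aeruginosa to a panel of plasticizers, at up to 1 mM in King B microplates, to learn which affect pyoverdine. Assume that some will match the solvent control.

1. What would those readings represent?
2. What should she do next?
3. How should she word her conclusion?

1. Each reading arises from growth in one medium and vessel, and applies to those conditions. In one strain at least, some plasticizers that appear inactive in King B plates decrease pyoverdine by about 20–80% at 1 mM in M9 succinate flasks.

2. She should repeat her negatives at 1 mM in shaken flasks one-tenth full of M9 succinate, comparing blank-corrected supernatant A405/culture A580 against solvent controls.

3. She should say "plate-negative" for now, then report "no detectable effect" for compounds that also fail in flasks, naming dose, medium and vessel.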